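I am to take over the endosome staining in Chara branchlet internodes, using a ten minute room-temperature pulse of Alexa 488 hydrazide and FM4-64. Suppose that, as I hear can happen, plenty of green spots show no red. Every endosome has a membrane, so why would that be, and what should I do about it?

The effect is real: that pulse leaves over two in every five Alexa spots without visible FM4-64. Its cause is unsettled. Perhaps the wall holds one dye longer, so that they enter different vesicles. Perhaps the red is just too faint. I can't exclude sorting, but I can't infer it from these spots either. Fortunately, the remedy works without an explanation, giving more than 90% double labelling of Alexa spots. I'll load 2 mM Alexa and 10 µM FM4-64 together on ice for 45 minutes, wash, and chase about 40 minutes at room temperature.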